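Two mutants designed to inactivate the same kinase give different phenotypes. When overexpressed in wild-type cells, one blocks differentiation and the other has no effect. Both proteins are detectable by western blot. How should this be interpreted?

Most likely, one mutant is dominant negative and the other is simply inactive. Wild-type cells still have their own kinase, so an inactive copy only causes a phenotype if it interferes, for example by tying up an activator, substrate or dimer partner. The silent mutant therefore doesn't show that activity is dispensable, and the blocking mutant doesn't yet show that it is required.

I'd consider these explanations, roughly in this order:

- Only one mutant can compete. The other may be misfolded, mislocalised, less abundant or stuck in a conformation that can't bind partners. A detectable band excludes none of these, so compare soluble protein levels, localisation and partner co-immunoprecipitation.
- One mutant retains activity. Activation-loop and lysine-to-arginine substitutions can be leaky, as can even lysine-to-alanine in a divergent kinase. The silent mutant may behave like extra wild type, but a partly active mutant can also be dominant negative, so the phenotypes won't tell you which is less active. Assay both after immunoprecipitation, with wild type and a catalytic aspartate mutant as references.
- The block is an overexpression effect. The mutant may sequester something shared with other pathways. Suspect this if it only works at levels far above the endogenous protein.
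- The kinase normally inhibits differentiation. In that case, the blocking mutant may be the one retaining function, and overexpressed wild type should block too.

The quickest informative experiment is to run empty vector, wild type and both mutants across matched, inducible expression levels, measuring differentiation and a downstream phosphorylation if you know one. A true dominant negative should push that phosphorylation below the empty-vector level, and extra wild type should relieve the block. Use pools or several clones, since clones vary considerably in their ability to differentiate.

To settle it, remove the endogenous kinase and add back each version at near-normal levels. If loss blocks differentiation and only wild type rescues, catalysis is probably required. If a verified inactive mutant rescues, the role is noncatalytic. If loss has no effect but the mutant still blocks, it is interfering with something else, possibly a paralogue.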